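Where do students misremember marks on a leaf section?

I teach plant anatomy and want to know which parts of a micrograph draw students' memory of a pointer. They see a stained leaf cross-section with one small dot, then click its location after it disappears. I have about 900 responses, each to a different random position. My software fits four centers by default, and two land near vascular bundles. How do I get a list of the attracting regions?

Your software was told to find four, so that number is not a finding. It can merge neighboring regions or reduce a long tissue boundary to a point. Moving the centers onto anatomical landmarks would still leave the count untested. Single responses also carry little signal, so let the biases accumulate through serial reproduction.

1. Pick about 500 uniformly random starting positions, one per chain.
2. Present the micrograph and dot for one second. After a one-second gap, collect the click with the image randomly shifted on screen.
3. Show that clicked position to a student who has not contributed to the chain. Carry on for about 20 iterations. If students share a prior and sample their posterior, the positions converge to that prior.
4. Compare the last few distributions, and lengthen the chains if they are still changing.
5. Treat the micrograph as a scene and smooth the final clicks with Gaussians about 0.04 of image size wide, guided by within-chain standard deviations. For more detail, average one Gaussian per chain, using its mean and its covariance plus λ²I, with λ around 0.015 to 0.02.
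6. Record each region's location, strength and elongation. Look for graded structure near edges and vertices. The suggested width may not suit micrographs, so vary it, split the chains in half, and list only peaks that persist.
7. Insert random filler trials to check for carryover. The map should stay the same. Also run chains within individual students to see whether they share a prior.
8. Test whether errors at neighboring positions agree in direction more than chance predicts, because clicks also gather wherever noise is low. Measure precision separately with same-or-shifted judgments on a grid.

Give exposure, contrast, image noise and smoothing alongside your list, as each can change it. The result describes a group remembering one dot on this static image for seconds. It does not establish differences between students or a universal count.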